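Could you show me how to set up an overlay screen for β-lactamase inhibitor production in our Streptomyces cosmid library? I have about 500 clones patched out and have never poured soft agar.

Grow the clones first, then cover them with soft agar containing ampicillin and a β-lactamase-producing indicator. Inhibitor producers let the ampicillin work and get a clear halo.

Replicate about 20 clones per plate onto two sets of production agar, such as R5, keeping your masters untouched. Leave out the cosmid selection antibiotic, which could kill the indicator. Include an empty-vector patch and grow for five to seven days at 30 °C.

For soft agar, autoclave LB with 0.7% agar and hold it in a water bath at 45 to 48 °C. For each 90 mm plate, mix 5 mL with 50 µL of overnight indicator culture, such as E. coli ATCC 35218. Add ampicillin for one set only. Immediately pour gently at the edge so you don't spread spores, tilt to cover, and leave level for 15 minutes. Incubate overnight at 30 to 37 °C.

Practise on a few host-only plates first, trying 25, 50, 100 and 200 µg/mL ampicillin in the overlay with a clavulanate or sulbactam disc. Choose the highest level giving a full, even lawn and a clear control zone. A strong disc can give a zone with too little ampicillin to reveal a weak producer, so check sensitivity with discs of diluted inhibitor too. Lumps mean the agar was too cool, while a sparse lawn without ampicillin suggests it was too hot.

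Retest clones whose halos are larger with ampicillin, then move their cosmids into fresh host to confirm that the activity follows.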